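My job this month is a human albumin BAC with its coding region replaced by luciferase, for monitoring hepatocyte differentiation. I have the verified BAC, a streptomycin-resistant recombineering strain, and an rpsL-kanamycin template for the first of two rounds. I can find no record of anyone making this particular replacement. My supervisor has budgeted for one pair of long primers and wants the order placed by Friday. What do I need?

Above all, I need to order two primer pairs and build the cassette in both orientations. Its independent promoter and eventual removal make direction look irrelevant, but the intermediate has to survive in E. coli. At human transthyretin, stable recovery requires pointing it against the gene. That single locus cannot predict albumin, so if I get only one pair, reversal is just a weakly supported default.

My upstream arm is the 50 sense bases before the start codon. My downstream arm is the reverse complement of the 50 after the stop. For the reversed cassette, I append the reverse complement of its last 24 bases, at the kanamycin end, to the upstream arm, and its first 24 to the downstream arm. Exchanging those additions gives the other orientation.

I will screen both junctions, check pulsed-field digests, and retransform a fresh streptomycin-resistant host, selecting for backbone and cassette, to shed unmodified BACs. Whichever version keeps its digest and streptomycin sensitivity goes forward. After restoring recombineering functions, I will exchange in sense-oriented luciferase on streptomycin, then retransform, digest and sequence.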